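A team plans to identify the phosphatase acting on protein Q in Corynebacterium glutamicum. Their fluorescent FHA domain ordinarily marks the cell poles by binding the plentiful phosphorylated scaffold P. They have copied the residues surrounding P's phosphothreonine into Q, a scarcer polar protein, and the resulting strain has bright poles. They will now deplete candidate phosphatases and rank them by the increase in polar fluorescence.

The plentiful scaffold P still has its phosphosite and occupies the same place as Q.

**1. Would the ranking identify Q's phosphatase?**

It might identify P's instead. A copied motif need not capture the sensor, and editing P's motif need not release it. Before screening, replace each protein's phosphorylated threonine with alanine separately and see which change removes the signal, checking that cell shape remains normal.

**2. What could keep the sensor on P, and how is that tested?**

P may offer a second contact. Model both complete phosphoproteins with the domain, find a contact unique to P beyond the motif, and mutate P, the sensor, and both. Look for dimmer poles with unchanged phosphorylation and sensor levels and no aggregates. P may also provide most of the reachable phosphothreonine, which becomes plausible if domains with different preferences all follow it.

**3. When can screening begin?**

It can begin when fluorescence depends on Q's threonine and the kinase. The team could try other domains, or transfer the second surface too, in cells lacking P's site. Neither remedy is established.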